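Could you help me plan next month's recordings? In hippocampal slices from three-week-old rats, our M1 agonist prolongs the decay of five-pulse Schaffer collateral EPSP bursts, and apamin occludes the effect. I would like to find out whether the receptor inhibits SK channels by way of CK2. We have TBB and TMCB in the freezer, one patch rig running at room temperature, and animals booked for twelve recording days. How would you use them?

Most people would soak slices in TBB and repeat the burst experiment. However, TBB can prolong decay by itself, even in apamin, leaving the agonist little to add. Normalized data then show a convincing block although SK channels are still being inhibited. Spend your days measuring SK current.

1. Incubate slices for at least an hour in vehicle, 10 μM TBB or 10 μM TMCB. Include 200 nM Go6976 as a fourth group to test PKC.
2. Make perforated patches with 80 μg/ml gramicidin in a potassium-based internal, with 1 μM TTX and 10 μM XE-991 in the bath.
3. Step from −50 to +10 mV for 100 ms and measure the outward tail on return.
4. Record baseline, agonist and finally 100 nM apamin.
5. Calculate F = (I_agonist − I_apamin)/(I_baseline − I_apamin), and compare groups with vehicle using confidence intervals. Inhibiting a necessary kinase pushes F toward 1.

Somatic tails may miss regulation in spines. Findings also vary between labs, so wash TBB onto fresh cells and watch their decay yourself.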